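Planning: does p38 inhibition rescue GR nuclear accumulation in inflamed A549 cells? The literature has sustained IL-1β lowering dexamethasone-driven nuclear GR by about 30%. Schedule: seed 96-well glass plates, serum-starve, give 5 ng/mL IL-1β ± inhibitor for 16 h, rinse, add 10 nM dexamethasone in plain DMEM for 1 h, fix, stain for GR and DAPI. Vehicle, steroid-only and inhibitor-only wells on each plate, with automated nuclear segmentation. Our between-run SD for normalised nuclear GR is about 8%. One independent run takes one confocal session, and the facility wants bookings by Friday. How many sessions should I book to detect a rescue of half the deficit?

Half of a 30% deficit is 15 percentage points. If my 8% SD applies to each condition independently, the within-run difference has an SD of about 11, and a two-sided paired test needs around seven runs for 80% power. Shared plate effects could make that conservative, but extra wells or nuclei won't substitute for independent runs.

That calculation assumes I have a 30% deficit to rescue, though. The published figure is for sustained IL-1β, and I am rinsing it off and then allowing an hour in plain DMEM. p38 activity can fall within tens of minutes of losing its stimulus, GR phosphorylation turns over, and dexamethasone itself induces the phosphatase MKP-1. Some effects of a 16 h exposure may persist, but the p38-dependent part is just what could fade. Inhibitor-treated and untreated inflamed wells would then look alike, exactly as they would if p38 were irrelevant. With a deficit of only 15%, I would be chasing 7.5 points and need about twenty runs.

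Could the steroid dose hide the effect too? At 10 nM for an hour I should get substantial translocation without overwhelming a shift in sensitivity, so I see no reason to alter it. A direct effect of the inhibitor on basal GR localisation would show in my inhibitor-only wells, and segmenting on DAPI keeps the nuclear mask independent of the GR signal. Neither needs more work.

The washout is the risk worth acting on, and it costs almost nothing to remove. I'll keep IL-1β and inhibitor in their respective wells throughout the dexamethasone hour. Even then, the 30% is borrowed from other people's cells, so I want to see it in mine before spending the whole allocation.

I'll book eight sessions by Friday: one to check that the revised schedule gives roughly the expected deficit, then seven for the rescue comparison, which I'll release if it doesn't. Provided that deficit holds up, I'm reasonably confident seven will be enough.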